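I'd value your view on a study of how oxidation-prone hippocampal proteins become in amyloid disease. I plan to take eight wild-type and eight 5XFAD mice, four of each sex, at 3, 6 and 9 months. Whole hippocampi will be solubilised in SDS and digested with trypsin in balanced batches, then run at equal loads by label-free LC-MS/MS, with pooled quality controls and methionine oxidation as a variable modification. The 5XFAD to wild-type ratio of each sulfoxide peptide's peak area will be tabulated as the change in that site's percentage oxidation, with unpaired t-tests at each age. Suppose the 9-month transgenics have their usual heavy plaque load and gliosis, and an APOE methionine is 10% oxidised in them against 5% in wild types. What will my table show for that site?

If this table misled me despite perfect quality controls, I would look first at its denominator. A sulfoxide peptide's area reflects the amount of protein multiplied by the fraction oxidised. Equal loading matches total peptide, but it does not match APOE.

Could APOE be similar between genotypes? That is very unlikely at nine months, since reactive glia make more of it and plaques accumulate it, and SDS should recover much of that pool. As a rough estimate, I would expect two to five times more, enough to rival or exceed the real oxidation effect.

I also wonder about oxidation during digestion. A shared background would pull the fractional ratio below two, but the extra oxidised peptide would still scale with APOE abundance, so it would not remove the problem.

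I therefore expect your table to show twice the APOE abundance ratio, roughly fourfold to tenfold, mislabelled as a change in percentage oxidation. Threefold more APOE would give sixfold, although the true change is twofold, or five percentage points. I would instead calculate oxidised area divided by oxidised plus unmodified area for each mouse and report APOE abundance separately. Absolute percentages need response calibration or oxygen-18 peroxide blocking before digestion.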